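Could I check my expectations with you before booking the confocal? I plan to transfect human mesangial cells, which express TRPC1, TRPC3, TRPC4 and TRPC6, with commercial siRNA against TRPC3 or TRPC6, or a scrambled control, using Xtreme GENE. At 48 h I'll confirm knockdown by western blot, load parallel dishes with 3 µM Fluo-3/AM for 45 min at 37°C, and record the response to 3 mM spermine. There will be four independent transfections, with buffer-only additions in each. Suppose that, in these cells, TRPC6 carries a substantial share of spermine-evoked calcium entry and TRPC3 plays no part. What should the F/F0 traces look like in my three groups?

I start with what spermine probably does here. At 3 mM it should activate the calcium-sensing receptor and phospholipase C, allowing both IP3-driven store release and diacylglycerol-driven entry. Fluo-3 reports their sum, so an early peak could survive TRPC6 knockdown. Store release would have to dominate the whole recording to hide a substantial loss of entry, which is unlikely because it is transient. I would therefore look at the plateau and integrated response as well as the peak.

Could either siRNA also lower a related channel? TRPC3 and TRPC6 are close relatives, and a TRPC3 siRNA that removed much of the TRPC6 would make TRPC3 look involved. That would take strong cross-silencing, though, and commercial sequences are normally chosen to avoid close matches to family members. I consider it unlikely, and probing the planned lysates for both proteins would reveal it.

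I also wonder whether removing TRPC3 could disturb channels it forms with TRPC6. If such channels mattered to this response, however, TRPC3 would be playing a part, which your premise excludes.

So I expect scrambled cells to start at an F/F0 of about 1, rise clearly after spermine, and then hold an elevated or slowly declining signal. The TRPC3 knockdown traces should essentially overlap them, despite a convincing loss of protein on the blot. The TRPC6 knockdown traces should also start at 1, by normalisation, but show a lower sustained phase, a smaller area under the curve and probably a lower peak. They should be reduced without going flat, since residual TRPC6, poorly transfected cells, other entry routes and any store release remain. Buffer additions should stay near 1 in all three groups. I would go ahead and book the confocal.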